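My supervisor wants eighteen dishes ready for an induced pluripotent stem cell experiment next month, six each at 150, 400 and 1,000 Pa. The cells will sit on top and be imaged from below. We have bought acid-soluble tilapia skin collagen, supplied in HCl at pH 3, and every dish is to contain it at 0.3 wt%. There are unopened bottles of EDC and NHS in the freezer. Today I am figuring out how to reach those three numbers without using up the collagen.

The way to save material is to lock NHS at 10% of the EDC molarity and change only the dose. The 50–100% used in routine coupling would give me an uneven curve from which I could not reliably read a recipe. At 10%, the modulus increases steadily up to around 100 mM EDC and then settles without dropping. I won't spend collagen on 10 mM or below, which is too little to set properly.

First I need calibration dishes at final EDC/NHS concentrations of 22/2.2, 50/5 and 100/10 mM. I expect roughly 150, 800 and 1,500 Pa, but those figures have a narrow basis, and our lot, salt and pH could shift them.

The reagents go into water with NaCl, with the salt matched between dishes. The collagen stays acidic, with no neutralizing buffer, because fibrils would blur the imaging. Once both liquids are ice-cold, I combine them, give about 20 shakes, and centrifuge at 1,000 rpm for one minute at 4 °C. The tube returns to ice, and I pour 2 mL into each 35 mm dish straight away. The dishes stand overnight at 25 °C and then get six 40-minute washes in PBS.

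After 24 hours I run parallel-plate rheometry at 37 °C. Each gel should be clear and around 1.5 mm deep, with its storage modulus exceeding its loss modulus across the sweep. A thin gel or erratic trace would point to insufficient crosslinker.

For each target G, I take the two calibration points that bracket it and calculate EDC = C1 + (G − G1) × (C2 − C1)/(G2 − G1), where C1 and C2 are their doses and G1 and G2 their moduli. One line through everything would miss the shallower slope above 50 mM. I anticipate about 22, 33 and 65 mM EDC.

Finally, I cast the eighteen dishes the same way and coat them with vitronectin so the cells attach.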